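A cotton biologist would naturally assume that a reporter gene shows a promoter's everyday activity. But the Agrobacterium that delivers it also switches on wound genes, and the strains that give most signal, for unknown reasons, provoke most. My note from this reading is that preparing living material can produce the behaviour being measured.

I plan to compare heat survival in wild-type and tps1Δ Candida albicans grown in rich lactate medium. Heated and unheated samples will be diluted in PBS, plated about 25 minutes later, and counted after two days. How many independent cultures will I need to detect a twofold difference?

My cells also pass through a supposedly neutral step, and whatever it does to them will be credited to their biology. The buffer corresponds to the bacterium, and heat survival to promoter activity. Here the damage is death: this mutant loses viability within 20 minutes in PBS, apparently from hypoosmotic shock, so its counts will be low.

Dividing by unheated counts cancels that only if heated and unheated cells die equally in the buffer. Otherwise, replicates could agree beautifully on a false difference.

So the sample size must wait. I'll hold each strain, heated and unheated, for 25 minutes in PBS, growth medium and 1 M sorbitol, then compare counts with those from medium. Unless sorbitol recovers poorly, I'll use it for every dilution of both strains, and estimate replicate numbers from a pilot done that way.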